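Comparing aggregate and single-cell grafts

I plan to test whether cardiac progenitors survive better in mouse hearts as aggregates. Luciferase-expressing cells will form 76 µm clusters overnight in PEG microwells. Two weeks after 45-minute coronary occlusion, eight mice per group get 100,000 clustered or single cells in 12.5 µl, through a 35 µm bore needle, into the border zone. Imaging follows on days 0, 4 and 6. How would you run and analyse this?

I first picture a cluster arriving at the needle. It is 76 µm across and the bore is 35 µm, so it has nearly five times the available cross-section. To pass intact, it would have to stretch into a plug roughly 240 µm long. Single cells should fit, but hundreds of clusters will probably jam at the entrance or be torn apart.

Could gentle injection rescue this? Delivering 12.5 µl over ten seconds gives a mean speed of about 1.3 m/s and a wall shear stress of roughly 300 Pa, enough to threaten cell contacts and membranes. Slowing down lowers that stress but leaves the size mismatch. I'd expect the aggregate group to receive a smaller, erratic dose of fragments and damaged cells.

I wonder whether normalising to day 0 would compensate. It would partly correct the dose, but it cannot restore the aggregates. A null result could simply mean that both groups received dispersed cells, so I'd change the needle before using any mice.

I'd use a 27-gauge needle, with a bore of about 210 µm, for both groups, which cuts wall shear roughly 200-fold at the same flow. First I'd eject full doses into a tube and compare cluster size, viability and delivered cell number with uninjected samples, keeping the clusters suspended during loading. Once they emerge intact and the doses match, I'd inject slowly into the border zone and pause before withdrawal to limit backflow. I'd image on days 0, 4 and 6 with a fixed luciferin dose, delay and region of interest. I'd report absolute day 0 flux as a delivery check, then analyse log flux with a mixed model, using the group-by-day interaction to compare decline from each mouse's baseline. A slower decline with aggregates would support better persistence of viable graft, which includes retention and proliferation as well as survival.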